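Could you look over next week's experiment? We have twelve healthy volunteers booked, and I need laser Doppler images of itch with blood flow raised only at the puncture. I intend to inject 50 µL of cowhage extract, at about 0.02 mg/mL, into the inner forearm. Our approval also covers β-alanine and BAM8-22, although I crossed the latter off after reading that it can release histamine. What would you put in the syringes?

Put BAM8-22 back on your list and take the extract off. Cowhage stays local on spicules, but from a syringe it commonly flares over ten square centimetres or more, seemingly by exciting deeper mechano-insensitive C-fibres. Fill one syringe with BAM8-22 at only 0.04 mg/mL and another with β-alanine at 8.9 mg/mL, both in pH 7.4 synthetic interstitial fluid, and inject 50 µL at separate sites. Any histamine released at that dose should leave just a small red spot. Data are sparse, so first check both against vehicle and histamine controls.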